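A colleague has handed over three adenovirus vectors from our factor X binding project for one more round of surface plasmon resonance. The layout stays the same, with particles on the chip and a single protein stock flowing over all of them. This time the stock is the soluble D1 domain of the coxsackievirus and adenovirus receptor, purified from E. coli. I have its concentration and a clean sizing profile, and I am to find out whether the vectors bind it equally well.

Seeing these vectors makes me think of the GGACK pretreatment and dialysis used for factor X. The reason for that step is specific, though. Factor X isolated from blood can include a little activated Xa, and adenovirus types differ in whether it spoils their measurements.

What I'm injecting now is a receptor fragment made in bacteria, which produce neither factor X nor Xa. The contaminant has no route into this stock, so I'll thaw and dilute it normally.

I'll couple fresh particles to a new chip at the lowest density that gives a usable response. After matching the protein to the running buffer, I'll scout the concentration range and establish a regeneration condition, because I can't assume EDTA will release this receptor. Then each vector gets at least four concentrations, a repeat injection and buffer blanks. If the corrected sensorgrams follow 1:1 kinetics, I'll compare their dissociation constants directly and treat differences beyond the experimental uncertainty as differences in receptor binding.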